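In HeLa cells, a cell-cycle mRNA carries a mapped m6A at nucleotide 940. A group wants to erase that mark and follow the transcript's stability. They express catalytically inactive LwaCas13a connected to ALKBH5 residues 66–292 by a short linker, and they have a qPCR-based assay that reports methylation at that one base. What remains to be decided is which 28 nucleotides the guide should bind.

The usual choice is a neighbouring stretch, leaving the base single-stranded for ALKBH5, but here that risks no editing. Demethylation requires contact between enzyme and base. The isolated domain binds RNA weakly and is closely tethered, which may explain why covering guides work while a 3-nt gap can fail. Other editors' offsets therefore do not apply.

So the window should contain 940. Taking −14 to +13 gives 926–953, whose reverse complement is the spacer, provided it is unique. Evidence for this boundary is thin, so assay a flanking guide alongside.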